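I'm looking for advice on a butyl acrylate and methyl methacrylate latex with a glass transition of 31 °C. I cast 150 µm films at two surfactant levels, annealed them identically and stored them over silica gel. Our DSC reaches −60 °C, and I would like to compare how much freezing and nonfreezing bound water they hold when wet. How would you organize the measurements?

Set aside a week for hydration. Record each piece's dry mass and keep it fully covered in deionized water at room temperature for seven days. Track extra pieces daily, and specify the soak time if they never level off.

Dosing dry film with water in the pan is quicker, but the interior probably stays short of water despite cycling. You risk seeing no freezing bound water and missing up to about half of all bound water. Faster alternatives are unproven, so check any against your week-old soaks.

On measurement day, weigh and hermetically seal the wet pieces. Program heating, cooling, heating and a final cooling at 5 °C/min between −60 and 60 °C. Use that final cooling, since the two freezable populations melt together.

Convert the exotherms near −20 °C and −45 °C into free and freezing bound water by dividing by the crystallization enthalpy. Say which value you chose, as 334 J/g overstates total bound water. Nonfreezing water is wet mass minus dry mass minus those two amounts. Express everything per gram of dry polymer.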